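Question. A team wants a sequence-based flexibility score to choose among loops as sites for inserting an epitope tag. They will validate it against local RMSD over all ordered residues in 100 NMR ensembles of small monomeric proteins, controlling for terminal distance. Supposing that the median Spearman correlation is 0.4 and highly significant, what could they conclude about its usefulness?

Model answer. The validation spans several classes, whereas the intended choice lies within one. Differences between class averages can generate a correlation even if the ordering inside every class is random. Since loops usually vary more than helices and strands, a score that gave all loops the same high value could pass, while being useless for choosing among them. The result would show association with ensemble spread, and little more.

For its whole-chain correlation to suggest anything finer, the score needs to beat a rule that gives predicted helix 1, strand 2 and coil 3. The team should calculate both correlations per protein, with tied ranks averaged, and apply a Wilcoxon signed-rank test to the differences. They should regard about 0.7 as excellent. A significant advantage over the rule would suggest skill beyond finding loops, while using the score to rank sites requires agreement among loop residues alone.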